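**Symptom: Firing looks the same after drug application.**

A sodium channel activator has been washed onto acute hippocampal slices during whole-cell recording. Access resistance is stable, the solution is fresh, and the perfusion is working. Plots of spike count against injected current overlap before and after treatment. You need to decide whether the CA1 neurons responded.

**Likely cause:** Long somatic steps can conceal a real gain in excitability, probably because they bypass dendritic boosting of synaptic potentials. Retest with synaptic input poised at threshold, where a few millivolts change the outcome.

**Remedy:** Steps 3 and 4 matter most.

1. Leave out synaptic blockers. Keep the cell near −60 mV in current clamp, limiting holding current to 50 pA.
2. Place a stimulating electrode on the Schaffer collaterals. These reach oriens interneurons by way of pyramidal cells, so cut angled parasagittal slices to preserve connections. Stimulate the alveus to skip the relay.
3. Tune the intensity cell by cell until ten pulses at 1 Hz produce four to six spikes.
4. Wash in the activator and repeat with the stimulator unchanged. Report the difference in spike probability.
5. Only then retune to 50% firing. A new-to-original intensity ratio under one indicates increased excitability.
6. At matched probability, compare the voltages at which dV/dt reaches 10 mV/ms. Expect a threshold roughly 3 mV more negative in alveus-driven interneurons.
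7. Verify threshold using 10 ms somatic pulses at rheobase, although these can overlook genotype differences.

**Expected behavior:** Wild-type pyramidal cells and oriens interneurons should both fire more reliably with inhibition intact. Interneuron probability may gain about 0.3, and pyramidal cells may need only half the original stimulus.

**Checks:** Run vehicle on the same schedule, and track the fiber volley and field EPSP slope for altered input. Compare groups, because ten trials cannot classify one cell. Do not read response size as NaV1.1 abundance.

**Limits:** This guidance rests on 50 nM Hm1a in juvenile mouse CA1 and is untested for rapid trains. Keep long steps for fast-spiking cells whose sustained firing collapses.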